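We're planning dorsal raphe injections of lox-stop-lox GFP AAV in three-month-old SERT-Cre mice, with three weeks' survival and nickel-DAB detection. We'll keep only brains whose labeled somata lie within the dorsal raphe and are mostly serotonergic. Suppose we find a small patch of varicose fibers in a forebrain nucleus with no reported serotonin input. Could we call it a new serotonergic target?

Best answer: Most people would ask about virus spreading to neighboring nuclei, but your inclusion rule covers that.

I'd look instead at your assumption that something set to zero delivers zero. Suppression usually leaves a residue, which matters when the effect you are interpreting is itself small. Speech researchers meet this with software set to remove vowel variation from what speakers hear. Much of the variation can remain, probably through tracking errors, so continued corrections may wrongly seem independent of hearing.

Your zero setting is the stop cassette in cells without Cre, which make up about two thirds of dorsal raphe neurons. If a few express GFP and share a destination, you would see just such a patch and assign it the wrong transmitter. How often that produces a false target is unknown.

You would therefore have only a candidate. Cre-dependent AAVs leak, FLEX included, and with vectors like yours some 1–10% of labeled ascending axons can be non-serotonergic despite mostly correct somata. Save adjacent sections from every field and triple-label for GFP, serotonin and its transporter, SERT. Take stacks with a 63×/1.4 objective at one Airy unit. Use nearby GFP-negative serotonin axons at the same depth to check the staining, and claim the target only if SERT or serotonin runs along the green fibers across planes.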